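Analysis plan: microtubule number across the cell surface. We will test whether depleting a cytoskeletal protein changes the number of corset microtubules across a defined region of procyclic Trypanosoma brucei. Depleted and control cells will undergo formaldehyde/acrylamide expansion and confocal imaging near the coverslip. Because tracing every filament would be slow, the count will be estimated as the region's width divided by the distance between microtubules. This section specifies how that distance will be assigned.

The conventional choice, electron microscopy spacing multiplied by the gel factor, would inflate the counts. Expanded corset spacing in these cells is about a quarter wider than that product, so control counts would be about a quarter too high. Agreement of cell length or axoneme diameter with the gel offers no protection.

We will therefore measure spacing separately in each condition. After recording gel factors, we will acquire stacks starting at 50–100 nm pixels and 100 nm z-steps. For each condition, about ten patches parallel to the image plane will be average-projected and Fourier-transformed. The strongest periodic band will be chosen from the unrestricted spectrum, with spacing defined as its reciprocal frequency. It will be accepted when its inverse transform recovers most of the microtubule pattern and that of its complement does not. Automated windows will then be set around the accepted bands.

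Spacings will be reported in expanded units with gel factors. The comparison will use each region's expanded width, taken perpendicular to the microtubules, divided by its own measured expanded spacing.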